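Dear colleague,

A heartworm motility assay is meant to find how much drug paralyses a larva. Yet larvae raised in culture can stop moving at doses far below those needed for larvae from an animal, probably because they grow up frail. An artificial upbringing can change the very vulnerability being measured, which brings me to your proposal.

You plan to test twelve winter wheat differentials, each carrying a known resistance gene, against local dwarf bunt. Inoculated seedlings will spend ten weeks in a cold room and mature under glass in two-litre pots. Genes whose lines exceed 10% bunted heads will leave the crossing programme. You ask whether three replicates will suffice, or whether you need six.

Before counting pots, consider where the plants will grow up. Organisms reared artificially often yield to challenges that they would withstand in nature. Your seedlings correspond to the cultured larvae and the fungus to the drug, so I suspect that you would condemn useful genes. Six replicates would only measure that bias more precisely.

In common bunt, the 10% cutoff does not carry from field to greenhouse. Lines that pass outdoors can fail after long, constant chilling and indoor growth, probably because the cold weakens some resistances. Dwarf bunt needs its own check, since it naturally infects during prolonged cold.

Put your replication into an autumn-sown dwarf bunt nursery, with at least two randomized blocks, about 140 plants per plot and a susceptible check, for two seasons. Run the pots with the same spore batch and compare verdicts line by line. Drop a gene only when it repeatedly exceeds 10% in the field, and record any indoor-only failure as unconfirmed.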